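A cell biologist would assume that if cargo leaves the Golgi on time without the sorting factor AP-1, that factor hardly matters. Yet I read that cargo escapes instead through microtubule-dependent tubules, apparently unsorted. The delay appears once microtubules are disrupted too.

Likewise, a fragment of the protein Alix grips its partner Gag in two places. A mutation can break one grip while the binding test stays positive. In both cases, something else sustains the signal.

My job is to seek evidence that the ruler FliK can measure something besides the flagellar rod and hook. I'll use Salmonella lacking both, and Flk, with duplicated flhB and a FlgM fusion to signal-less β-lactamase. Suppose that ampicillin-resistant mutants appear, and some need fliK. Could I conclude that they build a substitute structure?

I too would be inferring a mechanism from an outcome that other mechanisms can supply. Resistance corresponds to Golgi emptying, and masked flhB mutants to the broken grip, although my alternatives arise by mutation, so each isolate needs testing. I'd risk overcounting switch mutants and inventing a structure.

About half the survivors can be secY (prl) mutants, which pass unchanged reporter through Sec. Even FliK dependence proves no structure, since partly defective pores let FliK trigger switching without one, probably by slowing its passage. I'll delete fliP and examine secY wherever resistance survives. In the other original isolates, I'll sequence fliQ, fliP and fliR and restore flk, which should block late export in pore mutants.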